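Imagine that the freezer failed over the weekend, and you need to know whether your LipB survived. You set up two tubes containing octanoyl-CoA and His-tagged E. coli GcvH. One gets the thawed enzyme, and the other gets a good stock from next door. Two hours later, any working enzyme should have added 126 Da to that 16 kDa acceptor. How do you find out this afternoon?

You add SDS loading buffer to both tubes and run a 12% SDS gel. Some of you have just calculated a mass change below one percent and decided that we will see nothing. But this is a small acidic protein, and that arithmetic does not predict its migration. Octanoylation makes it run noticeably faster.

So look downward for your product. Load untreated GcvH, both reactions, and a mix of untreated protein with the good reaction to prove that the bands separate. If the thawed enzyme gives the lower band, it still has activity.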